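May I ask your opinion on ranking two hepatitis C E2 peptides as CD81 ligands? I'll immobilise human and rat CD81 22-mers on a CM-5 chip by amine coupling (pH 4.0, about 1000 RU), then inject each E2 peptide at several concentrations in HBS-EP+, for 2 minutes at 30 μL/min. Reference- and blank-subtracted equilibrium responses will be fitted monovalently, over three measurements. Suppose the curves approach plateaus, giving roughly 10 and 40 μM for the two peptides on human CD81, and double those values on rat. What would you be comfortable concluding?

Surface plasmon resonance was developed largely around folded proteins. Equilibrium fitting relies on a measurable mass change, a saturable set of sites and binding that settles during the injection. These peptides should meet those conditions. With 1000 RU of a 22-mer immobilised, a similarly sized partner could give roughly hundreds of RU even if many sites are inactive, and micromolar interactions usually equilibrate well within two minutes.

Non-specific adsorption deserves consideration, since peptides can stick to dextran or to each other. To overturn the ranking, it would have to supply much of the corrected signal. Salt and surfactant in HBS-EP+ suppress it, reference subtraction removes most matrix binding, and weak general stickiness usually keeps rising with concentration. Curves approaching plateaus make it an unlikely main explanation, although a scrambled CD81 surface would be needed to claim strict sequence specificity.

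The protein-like property that these materials lack is a stable fold. An amine-coupled 22-mer cannot be assumed to reproduce the disulfide-stabilised extracellular loop of CD81. This limits extrapolation to the receptor, but both E2 peptides face the same surface, so their comparison remains fair.

It is reasonable to conclude that the first peptide binds the immobilised human CD81 fragment about four times more tightly than the second, with apparent dissociation constants of 10 and 40 μM. The same ranking holds on rat, at about 20 and 80 μM. Both show a modest, roughly twofold preference for the human fragment, which is less secure because it compares separately coupled surfaces. Binding to intact CD81 or inhibition of viral entry would need its own assay.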